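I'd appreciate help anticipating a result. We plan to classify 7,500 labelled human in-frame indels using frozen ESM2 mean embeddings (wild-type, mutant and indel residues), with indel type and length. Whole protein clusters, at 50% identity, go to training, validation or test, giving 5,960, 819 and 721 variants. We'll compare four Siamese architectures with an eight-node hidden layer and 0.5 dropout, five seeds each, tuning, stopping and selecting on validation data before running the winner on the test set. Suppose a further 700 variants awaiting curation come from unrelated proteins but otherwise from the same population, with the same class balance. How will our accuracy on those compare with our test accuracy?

If I imagine accuracy collapsing on the new variants, my first suspect is overfitting, since 5,960 examples is modest for such wide embeddings. The frozen encoder, small hidden layer and dropout limit that, but the stronger protection is the split. Memorising training variants would already hurt the test score. Choosing among twenty runs flatters the validation score, yet the test set plays no part in that choice, so it does not inherit the optimism.

What could the split itself miss? Clustering at 50% identity allows more distant homologues to fall on both sides, and ESM2 can recognise those relationships. Test proteins could therefore be slightly more familiar than wholly unrelated ones. For a large drop, many test variants would need such relatives in training, and their correct classification would have to depend on family identity. I expect a small effect, because close relatives are already separated and much of the useful signal, such as conservation and structural tolerance, transfers between families.

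That leaves sampling noise. At an illustrative accuracy of 85%, each set of about 700 has a standard error of roughly 1.3 percentage points, and their difference has one of roughly 1.9. Variants sharing a protein will widen that somewhat.

I therefore expect accuracy on the further 700 to be about the same as your test accuracy, usually within roughly four percentage points either way, with perhaps a slight lean downward. The test score is a reasonable forecast, and I would proceed as planned.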